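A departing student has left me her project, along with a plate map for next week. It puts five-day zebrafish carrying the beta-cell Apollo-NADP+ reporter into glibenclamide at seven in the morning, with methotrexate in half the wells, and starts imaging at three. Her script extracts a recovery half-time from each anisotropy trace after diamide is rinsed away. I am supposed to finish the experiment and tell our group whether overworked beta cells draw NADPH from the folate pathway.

Running this as written would probably make me report, wrongly, that folate contributes nothing. Methotrexate present all day abolishes the very deficit I am looking for. The suspected reason is that long exposure inhibits NAD kinase, preventing the stress-driven growth of the NADP+ pool that folate cycling would otherwise reduce.

I will still begin 20 µM glibenclamide at seven, since adaptation needs time, but the 50 µM methotrexate or vehicle goes in at two. Later fish get correspondingly later doses. Her all-day wells can stay as a comparison, alongside unstressed larvae.

The script needs changing too, because the late dose lowers the final level without detectably altering half-time. After five minutes of baseline, five of 10 mM diamide and ten of rinsing, I will subtract anisotropy at minute 5 from anisotropy at minute 20. Fits must not be forced back to baseline. A more negative value than vehicle, confined to stressed fish dosed late, would support folate involvement. The kinase account remains an inference until I measure the pools.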